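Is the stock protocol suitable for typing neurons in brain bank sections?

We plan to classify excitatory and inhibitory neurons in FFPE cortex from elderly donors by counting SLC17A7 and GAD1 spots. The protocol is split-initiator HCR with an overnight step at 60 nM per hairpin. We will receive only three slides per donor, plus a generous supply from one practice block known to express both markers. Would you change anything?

Plan on 6 nM per hairpin, and check it against 60 nM on the practice block before touching donor slides. The stock concentration can give nonspecific signal overnight in FFPE material, which could make a neuron appear to express both markers. Abundant markers separate alveolar cell types well at 6 nM in quenched lung, so it is a reasonable first bet for cortex.

Run serial sections overnight at both concentrations, with and without probes, and match the quenching and exposures. Leave the hairpins off one extra section. Aged neurons contain fluorescent lipofuscin, and that slide shows how much gets through your quencher. Excluding cells that are bright in an empty channel is an option, but check that it does not selectively remove one neuron class.

I would change my mind if recognizable neurons lost marker spots at 6 nM. With clean 60 nM controls, that would send me back to the stock protocol, and with dirty ones I would try 20 nM or a briefer 60 nM incubation. If marker spots survive and the blanks are sparse, commit the donor slides to 6 nM.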